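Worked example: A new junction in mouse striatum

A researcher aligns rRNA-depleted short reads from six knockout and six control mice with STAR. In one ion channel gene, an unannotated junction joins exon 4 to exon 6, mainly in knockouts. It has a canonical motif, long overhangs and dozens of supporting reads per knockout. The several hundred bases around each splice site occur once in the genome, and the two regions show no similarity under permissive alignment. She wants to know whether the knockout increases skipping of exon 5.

Spliced aligners can invent an intron when its two ends lie in similar sequences. An unspliced read from one repeat copy, carrying a mismatch or two, then fits better when divided between that copy and its neighbor. Total RNA from brain supplies many such reads, and the resulting junctions can pass motif and replication checks.

Here, however, the two ends are single-copy and unlike each other. A read from one side has no matching neighbor into which it could be split. A screen for repeat-induced junctions would keep this one at its first comparison, so the ordinary analysis applies.

For each mouse, let I be the mean of the read counts for the exon 4–5 and exon 5–6 junctions, and let S be the count for exon 4–6. Estimate the skipped fraction as S/(S + I). Compare genotypes with a count-based splicing test, treating animals as the replicates. A consistent increase supports greater skipping in the knockout, which RT-PCR with primers in exons 4 and 6 can confirm.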